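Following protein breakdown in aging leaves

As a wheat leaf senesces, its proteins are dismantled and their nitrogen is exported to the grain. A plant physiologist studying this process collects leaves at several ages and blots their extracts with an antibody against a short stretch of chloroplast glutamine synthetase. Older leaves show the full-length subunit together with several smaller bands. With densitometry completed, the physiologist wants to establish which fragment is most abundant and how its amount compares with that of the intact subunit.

The darkest band need not contain the most molecules. A band's intensity reflects both its amount and the efficiency with which that particular form is detected. Efficiencies can differ greatly even among denatured polypeptides carrying the same complete epitope, so a major product may look minor or escape notice. Loading controls cannot help, because they rescale all bands in a lane together. The evidence for this behavior is slender, and neither its cause nor its usual size is established.

The essential control is to view the same fragments without an antibody. Treat purified subunit with a tenfold dose series of a candidate protease, select digests that accumulate the intermediates, and examine each by both Coomassie staining and immunoblotting. Ideally, probe the middle and both ends. A well-stained fragment that contains the epitope but hardly blots marks a gap in what that antibody can report.

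Establish each fragment's extent by comparing its mass spectrometric peptide coverage with the whole subunit's. Gel position alone is unreliable, and the references must correspond to the leaf fragments. Deleting roughly six residues across a proposed site tests the assignment, whereas deleting two may leave some cleavage.

For dilutions in the linear range of both methods, calculate

r = W × M/C,

where W and C are blot and stain intensities at equal load, and M is the mass calculated from sequence. Dye binding varies, so r is an estimate. Mix reference digest into denatured leaf extract to verify each factor and determine each detection limit. An empty position is interpretable only against that fragment's own limit.

Leaf band intensities, I, can now be ranked by

percentage of tracked forms = 100 × (I/r)/Σ(I/r).

Test this equation against the staining of a digest not used for calibration. Correction is unnecessary when factors agree within error, and unreliable for marginal bands, which call for a different antibody or targeted mass spectrometry. Note that cutting purified subunit does not prove that a protease acts in the leaf.

Without calibration, one can follow each band across leaf ages but cannot rank fragments by abundance.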